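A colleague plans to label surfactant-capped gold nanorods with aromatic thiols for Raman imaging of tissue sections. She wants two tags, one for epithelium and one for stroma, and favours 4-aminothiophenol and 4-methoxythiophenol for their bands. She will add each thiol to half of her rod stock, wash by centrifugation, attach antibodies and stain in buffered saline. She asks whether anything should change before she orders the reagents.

The plan needs a small dispersion test before it uses the whole stock. A reporter's bands do not tell her whether the coated particles will stay suspended.

There is a specific reason to question these two. On 60 nm citrate gold in dilute borate at pH 8.5, about 4 µM aminothiophenol precipitates the colloid, and methoxythiophenol costs most of the plasmon absorbance after spinning. Both have polar para groups, but those groups donate electrons, as their negative Hammett constants (σp of −0.66 and −0.27) show. That colloid stays dispersed when freshly coated with reporters above roughly −0.2. Her rods have a different shape and surface layer, so they may behave differently. She can find out as follows.

1. Order the nitro (0.78), cyano (0.66) and trifluoromethyl (0.54) thiophenols as first candidates. Her original choices can be tested beside them.
2. Prepare one small aliquot of rods per candidate, using the intended buffer and dose. Include 4-nitrobenzenethiol and acetonitrile alone as controls, with equal solvent volumes throughout.
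3. Incubate, spin and resuspend all the tubes identically.
4. Compare colour and absorbance at the rods' own longitudinal plasmon peak. The 539 nm reading used for 60 nm spheres does not apply.
5. Look at the controls first. If either aggregates, adjust the conditions and repeat until both stay dispersed, because otherwise a failure cannot be assigned to the candidate.
6. Keep any candidate that matches the controls, regardless of σp. Replace a failure with a higher-σp reporter, or try alternatives one by one if its value was already high.
7. Repeat the comparison with linker and antibody attached, in the staining saline.

She should hold back the main stock, run these aliquots, and scale up the two passing reporters whose bands are easiest to separate.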